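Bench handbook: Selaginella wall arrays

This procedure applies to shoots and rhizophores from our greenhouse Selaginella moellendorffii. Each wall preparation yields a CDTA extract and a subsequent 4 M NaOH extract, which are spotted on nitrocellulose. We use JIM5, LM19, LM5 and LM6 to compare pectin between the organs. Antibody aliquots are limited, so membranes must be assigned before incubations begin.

1. Assign all four antibodies to NaOH membranes first. Spikemoss pectin epitopes emerge mainly in alkali, so the usual CDTA-only probing can falsely suggest absence.
2. Keep JIM5 in that set. Although alkali strips methyl esters, JIM5 can still bind homogalacturonan extracted with 4 M NaOH.
3. Read LM19 beside JIM5, because it detects unesterified homogalacturonan that JIM5 may miss.
4. Use leftover antibody on CDTA to confirm the pattern. Calculate NaOH signal / (CDTA signal + NaOH signal) from unsaturated spots representing equal starting wall mass.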